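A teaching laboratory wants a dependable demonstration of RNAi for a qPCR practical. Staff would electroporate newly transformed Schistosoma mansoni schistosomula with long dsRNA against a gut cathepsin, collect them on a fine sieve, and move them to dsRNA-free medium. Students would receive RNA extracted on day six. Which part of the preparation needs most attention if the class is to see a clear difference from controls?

The sieving step separates the larvae from the dsRNA that strong silencing depends on, which they presumably swallow. Expect the cathepsin transcript to fall hardly at all. Omit the pulse and culture them in 30 µg/ml dsRNA for the full six days, which cuts gut transcripts by more than three quarters. Performance differs from lab to lab, so rehearse both preparations on at least two batches, with irrelevant-dsRNA controls and day-six qPCR. If soaking gives a clear drop, at least as large as electroporation gives, prepare the class samples that way.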